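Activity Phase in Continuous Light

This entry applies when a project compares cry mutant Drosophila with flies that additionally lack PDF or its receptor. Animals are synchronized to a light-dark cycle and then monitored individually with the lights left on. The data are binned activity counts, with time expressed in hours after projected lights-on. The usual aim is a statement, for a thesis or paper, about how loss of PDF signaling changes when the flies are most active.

1. Assign about 30 flies of each genotype to each of three intensities, near 30, 300 and 1,000 lux. The conclusion rests on this step. Double-mutant phase depends on brightness, so a lag in dim light may disappear or become a lead in bright light. Steady controls and repeats at one level will not expose this.
2. Hold entrainment and temperature constant, and measure light where the tubes sit. Note the lamp type and ideally the irradiance, because equal lux from different spectra is not an equal stimulus.
3. Monitor for nine days, but define phase as the maximum of a cosine fitted to each fly's second day. The mutant rhythm dies away within about five cycles, which undermines long regressions.
4. Tabulate rhythmicity and period by condition. Expect that over half the double mutants may score arrhythmic after day two. Their periods run roughly two hours short, so even early peaks contain drift.
5. Compute circular means, then ((mutant − control + 12) mod 24) − 12 for each intensity. Ordinary arithmetic mishandles peaks on either side of hour zero.
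6. Resample flies within groups to put confidence intervals on how that difference changes between intensities. Where a jump approaches twelve hours, test levels in between, because its direction is ambiguous.
7. Repeat the whole series, since two or three hours of variation between runs is possible. Phases from other stocks or laboratories cannot replace your own.
8. State a general direction only if it holds at every intensity. If only one was tested, name it and say that other light levels may remove or reverse the difference.
9. Before claiming a clock shift, measure PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. Mutant PER cycles weakly and need not follow behavior. Constant darkness offers no shortcut, as these flies are mostly arrhythmic there.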